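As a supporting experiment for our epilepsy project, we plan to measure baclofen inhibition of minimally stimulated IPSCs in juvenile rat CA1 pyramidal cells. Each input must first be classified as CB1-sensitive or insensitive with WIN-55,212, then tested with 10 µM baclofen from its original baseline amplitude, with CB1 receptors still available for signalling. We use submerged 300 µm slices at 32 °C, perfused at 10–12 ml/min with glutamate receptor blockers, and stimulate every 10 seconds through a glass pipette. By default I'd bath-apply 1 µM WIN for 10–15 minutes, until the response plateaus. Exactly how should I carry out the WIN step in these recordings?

Your baclofen measurement is a fall in IPSC amplitude, and lingering WIN would produce the same thing. CB1 and GABA-B receptors also converge on presynaptic calcium channels, so residual WIN could occlude baclofen specifically in the inputs you classify as CB1-sensitive, creating a false difference between groups.

WIN is very lipophilic. Over 10–15 minutes it accumulates in the slice and tubing, and its effect then washes out poorly within the life of a whole-cell recording. Reversing it with AM251 would restore amplitude but block the receptors you need available. Renormalizing to the depressed response would abandon your original baseline, and giving baclofen first would break your required order. The exposure therefore has to be short enough to reverse.

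Classification does not need a plateau, only a clear depression. Your fast perfusion should exchange the bath within seconds to tens of seconds, and sensitive inputs are usually strongly suppressed. A lost axon or drifting stimulation threshold could mimic that suppression, but recovery at unchanged stimulus strength argues against both. The opposite risk is that a short pulse barely reaches a deep terminal, making a sensitive input look insensitive. Since the effect can keep developing after the switch back, the early wash should count towards classification.

I would record a stable five-minute baseline, apply 1 µM WIN for about two minutes, and wash immediately at full flow, averaging sweeps, including failures, over the following few minutes. Allow roughly 15–20 minutes for recovery, with the same schedule for both classes. These timings are my estimates, so establish in a few pilot cells that the pulse reverses and gives the same classification as a subsequent long application. Then give baclofen only when amplitude and failure rate have returned to baseline, excluding inputs that do not recover. Your default exposure carries too high a risk of persistent depression to use.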